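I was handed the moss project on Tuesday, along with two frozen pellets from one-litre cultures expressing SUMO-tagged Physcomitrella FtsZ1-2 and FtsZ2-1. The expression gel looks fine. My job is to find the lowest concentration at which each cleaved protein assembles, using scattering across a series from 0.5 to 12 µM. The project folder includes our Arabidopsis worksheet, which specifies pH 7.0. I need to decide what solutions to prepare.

A rushed threshold could just measure aggregation. These isoforms come out of solution at neutral pH and with extra KCl, so neither the worksheet nor the stroma should guide me. I'll purify at pH 9.5 and run the series in sodium-free 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol, adjusted with KOH. With 5 mM GTP, I expect assembly above roughly 2 µM. Since the evidence is sparse, I'll pair every point with a GTP-free control and look for filaments on grids.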